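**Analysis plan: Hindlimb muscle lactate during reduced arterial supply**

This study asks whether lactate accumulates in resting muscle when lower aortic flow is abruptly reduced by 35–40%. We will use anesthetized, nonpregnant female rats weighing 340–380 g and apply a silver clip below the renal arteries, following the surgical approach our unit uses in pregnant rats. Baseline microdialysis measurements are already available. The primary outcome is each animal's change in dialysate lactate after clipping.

The achieved restriction will be verified before lactate is analyzed. We will not adopt the pregnancy model's usual 0.20–0.23 mm gap, because it initially eliminates around 85% or more of aortic flow in dams, although it is often labeled a 40% restriction.

Pilot sizing will begin at 0.43 mm, a provisional value that may not transfer to nonpregnant animals. A distal transit-time probe will record ten minutes before and five minutes after placement. We will compute 100 × (1 − clipped flow / baseline flow) per rat, widening the gap slightly above 40% and narrowing it below 35%.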